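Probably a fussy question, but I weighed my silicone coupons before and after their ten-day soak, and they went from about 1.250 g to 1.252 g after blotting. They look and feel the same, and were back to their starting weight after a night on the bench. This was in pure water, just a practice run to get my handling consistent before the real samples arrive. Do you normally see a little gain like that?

Yes, a small gain like that is normal. Two milligrams on 1.250 g is 0.16%, which is reasonable for silicone after ten days in water. Although it repels liquid water, it is quite permeable to the vapour, and its silica filler holds a little. A trace left after blotting may contribute too. Returning to the starting weight overnight, with no change in look or feel, is just what you'd expect as that water leaves.

Your handling sounds fine, so carry the same routine over to the real samples. Use clean plastic forceps, blot the same way with a lint-free wipe, and weigh at a fixed interval, say one minute after removal. Take the coupons out one at a time so that the last hasn't been drying while you weigh the first. Silicone picks up static easily, so an antistatic device helps if the reading wanders.

If the real samples go into ethanol mixtures or oil, you may see larger gains, and with ethanol the weight will fall as you watch, so timing matters more. Record the starting, blotted and redried weights as you did here, since with volatile simulants that separates temporary uptake from material lost. You're ready to go ahead when they arrive.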